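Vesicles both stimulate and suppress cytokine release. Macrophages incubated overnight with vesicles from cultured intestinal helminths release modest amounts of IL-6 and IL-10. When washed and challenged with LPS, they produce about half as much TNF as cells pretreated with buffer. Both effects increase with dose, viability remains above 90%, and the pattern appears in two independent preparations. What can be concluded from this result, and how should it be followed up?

The preparations mildly activate macrophages and reduce their subsequent TNF response, but this does not establish specific suppression by helminth vesicles. The likeliest explanation is endotoxin-like tolerance, in which one weak TLR stimulus produces both effects. Gut bacterial products could easily contaminate both preparations. So could mycoplasma, which survives pen/strep, escapes plating and endotoxin tests, co-purifies with vesicles and stimulates TLR2.

First, test the preparations by mycoplasma PCR and on TLR4 and TLR2 reporters, and compare them with LPS pretreatment (about 0.01 to 10 ng/mL) matched for IL-6 release. Repeat with TLR4 and TLR2 blocked during pretreatment only, checking that the LPS response recovers after washout. Include vesicle-depleted supernatant and medium processed without worms. Remake mycoplasma-positive preparations with ciprofloxacin throughout washing and culture, checking worm motility and testing each day's harvest.

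Suppression by mycoplasma-free preparations that exceeds matched tolerance and follows worm vesicle markers through a density gradient would support a vesicle effect. In that case, block the IL-10 receptor to test whether the induced IL-10 is responsible.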